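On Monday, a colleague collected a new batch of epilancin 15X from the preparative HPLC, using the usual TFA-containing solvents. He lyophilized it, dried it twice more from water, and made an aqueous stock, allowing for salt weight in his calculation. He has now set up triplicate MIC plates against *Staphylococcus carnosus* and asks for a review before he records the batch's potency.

**Review:** The replication is sound, but these plates may seriously understate potency. Trifluoroacetate remains on the basic residues however often the peptide is dried from water. Although micromolar amounts seem harmless to bacteria, leaving it on epilancin 15X gives markedly higher MICs. The weight allowance accounts for counterions adding about 30% to the peptide's mass, but they are still in the sample.

Please repeat the assay after replacing them with chloride. Dry the stock, redissolve it in 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight. Complete a minimum of three acid cycles, each of which releases trifluoroacetate as volatile TFA. Keep the acid dilute to protect the dehydroamino acids. Then reconstitute in sterile water, redetermine the concentration and confirm the intact mass.

Expect an MIC near 0.16 µM in brain-heart infusion broth, using 10⁵ CFU/mL for 18 hours at 37 °C. No dependable conversion factor exists for the present plates, so save some old stock to run in parallel if you want to measure the difference.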